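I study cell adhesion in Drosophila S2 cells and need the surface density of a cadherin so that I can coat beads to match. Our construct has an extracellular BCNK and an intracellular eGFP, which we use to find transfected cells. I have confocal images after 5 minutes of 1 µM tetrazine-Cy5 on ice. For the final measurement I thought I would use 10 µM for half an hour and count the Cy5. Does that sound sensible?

I would stay near 1.5 µM for 5 minutes on ice and count against your eGFP. Live-cell labeling can fall well short of solution predictions, with a minute or two of rapid reaction followed by a crawl. About a fifth labeled is a rough expectation for mammalian cells. Stronger, longer or warmer staining pays back poorly, and you should test cell health before exceeding 1.6 µM. Reports conflict, and that yield may not transfer to insect cells or Cy5, so establish your own.

React some Cy5 conjugate with 500-fold excess BCNK for 30 minutes to relieve quenching. Use solution fluorescence correlation spectroscopy at your imaging settings to obtain B, the count rate per particle, for it and for eGFP. Collect unsaturated, equatorial photon-counting images of 15-40 cells, masking the membrane identically in both channels.

Each molecule number is N = mean counts / (pixel dwell time × B). After dividing N(eGFP) by 0.8 for dark protein, N(Cy5) / N(eGFP) gives your yield. Match the beads to N(eGFP) / (πw₀z₀), using the lateral and axial focal radii. Include BCNK-free cells to check background.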